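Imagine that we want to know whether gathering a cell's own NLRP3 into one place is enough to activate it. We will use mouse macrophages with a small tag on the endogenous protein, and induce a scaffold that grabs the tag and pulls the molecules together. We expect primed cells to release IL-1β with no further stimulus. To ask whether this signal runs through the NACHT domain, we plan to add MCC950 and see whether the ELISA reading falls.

Now, what would you conclude if it stayed high? It is tempting to say that the scaffold has made NACHT unnecessary. But that assumes the drug can inhibit clustered NLRP3, and we have reason to check. In immortalized knockout macrophages, mouse NLRP3-YFP fused to PACT or TDP43 clusters, signals without a trigger and barely responds to MCC950, despite a normal binding site. The likely explanation is that clustering loosens the closed state that the drug holds. Our endogenous protein may or may not behave like those fusions, so we build that question into the experiment.

The most important move is to run two drugs side by side. Take MCC950 from 0.1 to 10 micromolar, and take CY-09, which does suppress those fusions, from 1.56 to 6.25 micromolar. Do this at both weak and strong induction of the scaffold.

Next, add two controls. Wild-type cells given nigericin tell you that each drug is active. Cells with a trimerized pyrin domain tell you which doses to trust. They signal without NACHT, so if their output falls, suspect priming, viability or something downstream, and set that dose aside.

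Watch your timing. The inhibitor goes on half an hour before LPS and inducer, because you cannot assume it will stop signaling once that has begun. Wait about eleven hours, collect the medium and run the ELISA. Divide treated by vehicle for the same cells and induction level, and multiply by one hundred. If MCC950 inhibits, keep it. If only CY-09 does, that becomes your inhibited control.

Finally, ask the domain directly. Put a Walker A mutation into the tagged protein so that it cannot bind ATP. If signaling disappears at similar expression, NACHT is still needed. So we will rest any claim of bypass on that mutant, and make none from a flat MCC950 curve.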